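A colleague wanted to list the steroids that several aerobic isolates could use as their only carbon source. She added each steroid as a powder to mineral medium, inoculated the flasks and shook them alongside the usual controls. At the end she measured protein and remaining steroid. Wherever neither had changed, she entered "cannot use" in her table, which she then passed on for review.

Those entries are premature, because a capable strain can fail on powder alone. She should repeat every negative pair with methyl-β-cyclodextrin and, separately, with tyloxapol, at levels the strain tolerates. Each condition needs its own steroid-free and uninoculated controls. Both carriers must be tried, since either may work where the other fails. The need depends on the particular strain and steroid, so neither solubility nor growth on another steroid excuses a retest. Reproducible net growth with steroid removal in any one condition makes the pair positive.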